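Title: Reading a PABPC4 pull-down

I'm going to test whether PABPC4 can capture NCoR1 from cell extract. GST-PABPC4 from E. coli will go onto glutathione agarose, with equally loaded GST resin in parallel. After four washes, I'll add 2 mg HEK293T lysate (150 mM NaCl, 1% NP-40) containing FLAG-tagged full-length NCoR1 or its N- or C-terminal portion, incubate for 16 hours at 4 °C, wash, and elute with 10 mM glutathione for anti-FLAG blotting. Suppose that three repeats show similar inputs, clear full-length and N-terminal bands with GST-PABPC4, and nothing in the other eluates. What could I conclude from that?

An anti-FLAG band here reports tagged protein that stayed on the resin through washing and was then released by glutathione. If PABPC4 could not capture NCoR1, the GST-PABPC4 eluates should resemble the GST eluates, whether both were blank or both carried background.

NCoR1 is large and extensively disordered, so it could stick to agarose or GST during a 16-hour incubation. To explain these bands, though, that sticking would have to be strong on one resin and undetectable on an equally loaded control. Glutathione elution further favours material attached through the bait over aggregates lodged on the beads. Binding through FLAG is similarly unlikely, because the C-terminal portion carries the same tag, is present at similar input and is not recovered. Its absence also argues against the bait retaining proteins indiscriminately.

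A more plausible complication is a bridge. PABPC4 binds RNA, may bring some with it from E. coli, and meets abundant RNA and other proteins in the lysate. Any of these could link it to NCoR1 and give the same pattern. This matters for a claim of direct contact, but the question posed is whether PABPC4 can capture NCoR1 from extract, and bridged capture still meets that description.

The result would therefore support the conclusion that GST-PABPC4 specifically captures NCoR1 from HEK293T extract, and that the N-terminal portion is sufficient for this association. The C-terminal portion shows no detectable capture under these conditions, although that does not exclude a contribution within the intact protein. The experiment answers its question as designed. Going further would require nuclease treatment to test RNA dependence, purified proteins to establish direct binding, or experiments on the endogenous proteins to show association in cells.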